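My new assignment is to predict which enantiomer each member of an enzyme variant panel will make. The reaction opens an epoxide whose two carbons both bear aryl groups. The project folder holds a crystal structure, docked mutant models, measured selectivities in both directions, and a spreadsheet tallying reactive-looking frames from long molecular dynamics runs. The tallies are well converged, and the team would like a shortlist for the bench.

Before I sort that spreadsheet, I should think about the substrate. Aryl groups on the reacting carbons can collide with the pocket or stabilize ring opening, depending on their orientation. Those effects apparently become decisive only at the transition state, which these trajectories cannot visit. Convergence tells me the tallies are repeatable, yet they might predict the major enantiomer no better than guessing. I won't eliminate anything on that basis, or expect new cutoffs to rescue it.

What the job needs is a DFT comparison of the two pathways for as many variants as the budget allows.

First I'll build the models, each about 300–350 atoms, including the substrate, nucleophile, catalytic machinery and surrounding side chains. The mechanism sets protonation, cut bonds get hydrogens, and selected edge atoms stay fixed.

Next come B3LYP-D3(BJ)/6-31G(d,p) geometries for the bound reactant and each rival transition state, starting from several substrate orientations. The same level supplies frequencies, zero-point energies and SMD solvation at dielectric constant 4. My final energies are 6-311+G(2d,2p) single points plus those two corrections.

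Then I subtract the wanted transition state's energy from the unwanted one's to get ΔΔE, and estimate ee ≈ tanh(ΔΔE/2RT). I want a big positive difference without a prohibitive climb from the reactant complex.

Can I trust it? Its track record is short, so I'll start with the parent and characterized mutants and insist on the right switches in preference. Differences within their errors, probably several kJ/mol, count as ties.

Finally, I'll look over the geometries. Do substituents hit side chains? Is the attacking oxygen under about 2.7 Å from a ring hydrogen? Is the attacked carbon's aryl dihedral to the epoxide C–C bond near zero? Is the attack angle around 145°? These help explain the results, but I'll rank on energy and report directions more confidently than percentages.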